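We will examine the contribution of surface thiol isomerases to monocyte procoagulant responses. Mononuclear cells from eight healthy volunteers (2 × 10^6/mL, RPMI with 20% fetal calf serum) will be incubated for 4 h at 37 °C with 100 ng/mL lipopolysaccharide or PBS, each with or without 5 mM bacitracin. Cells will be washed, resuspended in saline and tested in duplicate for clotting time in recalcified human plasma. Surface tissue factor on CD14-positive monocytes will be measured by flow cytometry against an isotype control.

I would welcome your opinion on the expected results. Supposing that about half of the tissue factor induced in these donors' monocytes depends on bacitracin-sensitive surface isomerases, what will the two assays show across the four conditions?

Resting monocytes carry little tissue factor, and four hours of lipopolysaccharide induces it strongly. Bacitracin at 5 mM sounds high enough to raise a question of toxicity, but it is a weak isomerase inhibitor normally used at millimolar levels, and it enters cells poorly. A four-hour exposure in 20% serum is unlikely to kill enough monocytes to mimic a halving of tissue factor. The bacitracin-only condition and flow scatter would also reveal gross injury. Washing removes free drug before the plasma is added.

Clotting time varies roughly linearly with tissue factor on a log–log plot, with a shallow slope, so halving the activity will lengthen it by much less than twofold.

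On your supposition, PBS alone and PBS with bacitracin will both give staining near the isotype control and long clotting times. Lipopolysaccharide alone will give the strongest staining and fastest clotting. Adding bacitracin will roughly halve the induced surface signal and modestly prolong clotting, which will remain clearly faster than in either unstimulated condition.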